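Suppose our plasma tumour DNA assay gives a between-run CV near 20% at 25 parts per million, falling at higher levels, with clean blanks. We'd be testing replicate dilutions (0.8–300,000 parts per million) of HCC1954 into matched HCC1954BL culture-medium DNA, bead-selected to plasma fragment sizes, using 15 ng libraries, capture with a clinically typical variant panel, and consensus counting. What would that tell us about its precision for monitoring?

The readout is the proportion of consensus molecules carrying tumour alleles, so its precision at low levels depends mainly on how many mutant molecules are counted. A 20% CV corresponds to about 25 molecules if sampling dominates. At 25 parts per million, that implies roughly a million informative molecules, plausible from 15 ng (about 4,500 haploid genomes) across many hundreds of sites. The falling CV at higher levels fits this explanation.

Polymerase errors, base damage or variants in the diluent could imitate tumour signal. With no tumour DNA present, these would still appear in HCC1954BL alone, so clean blanks make a material contribution at 25 parts per million unlikely.

Culture-medium DNA might also behave differently from plasma DNA, since bead selection matches length without matching fragment ends or nucleosome positions. However, both components come from culture and share the processing, so common losses cancel in the ratio. Unequal recovery, or the aneuploidy of HCC1954, would mainly shift the scale by a constant factor. To raise the CV from 20% to 30%, plasma would have to yield less than half as many informative molecules. That is unlikely with similar fragment sizes, input and panel, and existing patient consensus depths would reveal it.

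The series would therefore be a sound estimate of analytical precision for monitoring at this input and panel size. Near 25 parts per million, two results need to differ by roughly 1.7-fold to exceed assay noise at 95% confidence, with smaller changes resolvable at higher levels. Rough counting estimates give a CV of 10% at 100 parts per million and 60% at 3. At 0.8, only about one mutant molecule is expected, so many replicates will be negative. Patients with less DNA or fewer variants will have correspondingly wider limits, and blood collection and biological fluctuation add variation that these dilutions do not measure.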